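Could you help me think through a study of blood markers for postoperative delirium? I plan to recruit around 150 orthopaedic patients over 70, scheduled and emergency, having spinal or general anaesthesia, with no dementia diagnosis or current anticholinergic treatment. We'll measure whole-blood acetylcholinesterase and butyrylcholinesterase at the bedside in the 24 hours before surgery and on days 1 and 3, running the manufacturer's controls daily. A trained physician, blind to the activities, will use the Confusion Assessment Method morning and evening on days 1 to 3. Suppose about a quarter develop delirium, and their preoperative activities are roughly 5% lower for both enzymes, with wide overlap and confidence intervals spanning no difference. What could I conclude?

My first thought is whether unrecognised dementia could be scored as delirium, since excluding a diagnosis will leave some impaired patients in the cohort. But the Confusion Assessment Method requires acute onset or fluctuation as well as inattention, and a trained physician seeing each patient six times should usually distinguish that from stable impairment. To halve a real difference, roughly half the cases would have to be mislabelled, which seems unlikely. A preoperative cognitive screen would help, and would also pick up emergency patients who are already delirious.

Next I wonder what else touches the blood or the enzymes. Neostigmine inhibits both, while fluids and surgical inflammation lower plasma butyrylcholinesterase, but these perioperative effects come after the baseline sample. Prompt bedside measurement leaves little time for deterioration, and expressing acetylcholinesterase per gram of haemoglobin largely deals with anaemia. Fracture patients may already have lower butyrylcholinesterase, as well as more delirium, which could account for a gap as small as 5%. That calls for adjustment for urgency, but would tend to create an association, so it is unlikely to be hiding a strong one.

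Then I consider how much the study can exclude. With about 38 cases and 112 others, and assuming a between-patient spread of 15 to 25%, I get a rough 95% margin of 6 to 9 percentage points. The result would therefore fit anything from no difference to activities about 11 to 14% lower.

I would conclude that the study found no clear association between either preoperative activity and delirium, and that neither looks useful alone for predicting it in individual patients. A modest association remains possible, so I would report the estimates and intervals without claiming equivalence. The day 1 and day 3 changes need their own analysis, and blood activities cannot rule out a cholinergic mechanism in the brain.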